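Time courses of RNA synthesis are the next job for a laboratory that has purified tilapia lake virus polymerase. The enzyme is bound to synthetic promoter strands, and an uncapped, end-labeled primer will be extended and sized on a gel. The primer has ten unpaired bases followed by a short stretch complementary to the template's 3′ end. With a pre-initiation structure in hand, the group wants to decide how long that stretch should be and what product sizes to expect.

Most people would lengthen the stretch, since each added pair stabilizes free RNA. Here, however, the protein decides which bases can pair.

Number the template from its 3′ end, let p be the position in the +1 (incoming nucleotide) site, and let k be the overlap. If base p + 1 is sequestered, a primer with k greater than p cannot seat its end properly. It may still extend occasionally while +1 is vacant. Once the NTP matching base p is supplied, that nucleotide probably wins the site, and the band disappears. This requires only binding, so unprimed synthesis may remain undetectable.

Hence start with k = p. For this enzyme p is 2, the competitor is CTP, and the primer has 12 nucleotides. Copying through position n adds n − k bases, giving a product of 12 + n − 2 nucleotides.

The argument rests on structures and qualitative gels, so check overlaps of two and three with ATP and UTP, then with CTP added, then with everything. Other polymerases may have a different p or tolerate extra matches by letting the template slide.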